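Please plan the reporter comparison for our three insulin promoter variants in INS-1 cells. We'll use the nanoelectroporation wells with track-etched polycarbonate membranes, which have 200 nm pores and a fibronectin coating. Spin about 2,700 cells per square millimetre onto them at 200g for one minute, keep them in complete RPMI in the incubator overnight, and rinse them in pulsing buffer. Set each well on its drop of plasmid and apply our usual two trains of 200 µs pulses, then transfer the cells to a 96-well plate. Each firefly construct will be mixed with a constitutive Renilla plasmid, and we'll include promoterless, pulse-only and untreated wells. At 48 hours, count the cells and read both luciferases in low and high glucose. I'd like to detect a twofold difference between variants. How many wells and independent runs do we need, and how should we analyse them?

A twofold difference is one unit on a log2 scale, and my ability to see it depends mostly on variation between runs. If the paired difference between variants has a standard deviation of about 0.5, five runs give roughly 90% power after allowing for three comparisons. That spread is my guess, and extra wells would not make up for too few runs.

Delivery needs cells sitting tightly over the pores. My density gives each cell about 370 square micrometres, so I expect a monolayer, and a night on fibronectin should secure contact through the rinse. Plasmids can pass through 200 nm pores under these pulses, and similarly sized constructs should behave alike. Uneven delivery or losses during transfer will affect both luciferases and largely cancel. Counts from pulse-only and untreated wells will show pulse damage, while promoterless wells will show background and any added plasmid toxicity.

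Glucose could alter Renilla expression and distort apparent induction. However, that shift should be shared by all three variants, so comparisons within each glucose level remain fair. The timing matters too, because luciferase needs hours to reflect transcription, and a lysed well can only be read once. Both needs fit within the planned transfer and 48 hours, so I see no reason to alter the method.

I'll do five independent runs on separate passages, each with three electroporation wells per variant and one for each control, making twelve per run. Each well will be divided at transfer into two, receiving low or high glucose for the final 24 hours. I'll subtract instrument background, take log2 firefly over Renilla, and average replicates within each run. Then I'll fit variant, glucose and their interaction, with run and run-by-variant as random effects, and report Tukey-adjusted fold differences and confidence intervals at each glucose level.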